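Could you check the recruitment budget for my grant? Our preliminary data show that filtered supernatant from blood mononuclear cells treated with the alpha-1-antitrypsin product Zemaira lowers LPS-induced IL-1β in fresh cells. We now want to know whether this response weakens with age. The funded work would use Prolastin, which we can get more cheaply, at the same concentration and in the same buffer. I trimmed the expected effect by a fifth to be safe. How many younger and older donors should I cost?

The switch to Prolastin probably leaves you no effect to compare across ages. Suppression tracks the protein's free Cys232 thiol, abundant after Zemaira's reducing purification but scarce in Prolastin. ATP-triggered assays rank products oppositely and offer no reassurance.

Before budgeting, assay both buffer-exchanged lots fluorimetrically and divide blank-corrected thiol molarity by protein molarity (77 µM at 4 mg/ml). If Prolastin reads low, assume roughly zero suppression and budget for thiol-rich material. The evidence is thin, so pilot your intended lot in both age groups and calculate recruitment from that.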